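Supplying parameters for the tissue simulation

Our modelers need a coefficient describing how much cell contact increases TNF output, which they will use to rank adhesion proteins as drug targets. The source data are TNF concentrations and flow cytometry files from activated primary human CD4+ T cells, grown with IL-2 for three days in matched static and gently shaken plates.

A coefficient taken straight from the TNF ratio could overrate adhesion targets, because shaking can lower activation even with IL-2 present.

1. Extract CD25 and ICAM-1 intensities from untreated live singlets, since percentages can miss dimming.
2. Compute log2(shaken / static) per donor and marker. Expect negatives, but check, because other groups' findings vary.
3. If the markers fall, label the coefficient as agitation, contact and activation combined, because these data cannot separate them.
4. Block LFA-1 in static wells before ranking targets, because this tests contact without motion.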